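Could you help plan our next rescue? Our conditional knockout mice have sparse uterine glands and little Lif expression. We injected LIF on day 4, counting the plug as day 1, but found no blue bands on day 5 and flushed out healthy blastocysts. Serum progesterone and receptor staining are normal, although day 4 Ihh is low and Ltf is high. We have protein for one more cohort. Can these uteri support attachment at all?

Spend the remaining protein on day 5. Low Ihh with high Ltf suggests that progesterone had not finished priming the uterus when you injected, whatever the serum and receptor results say. LIF needs that priming, and a weak response may complete it late.

If you can spare mice, first compare Ihh, Hdc, Fst and Ltf in day 4 and day 5 mutants with day 4 controls. Recovery on day 5 supports the plan. The one-day lag comes from a single line, so yours may differ, and if the targets never recover, waiting is unlikely to help.

Give 50 µg LIF intraperitoneally at 09:00 on day 5. Inject blue dye and collect on day 6, alongside vehicle-treated mutants, since some may implant unaided. Confirm attachment by COX2 staining around embryos.

Decidualization may still be weak. When you have more protein, test longer priming through diapause in both genotypes. Ovariectomize on the morning of day 4, give 2 mg progesterone subcutaneously daily from day 5 until collection, and give 25 ng estradiol subcutaneously plus 50 µg LIF on day 9. Score attachment on day 10 and decidua on days 11 and 13.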